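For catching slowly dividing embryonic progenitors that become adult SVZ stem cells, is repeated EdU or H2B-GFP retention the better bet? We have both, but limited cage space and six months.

I'd use H2B-GFP retention, provided you already have breeding-age mice carrying both the reporter and a suitable driver. It labels cells whether or not they are in S phase, then reports how little they have divided. Repeated EdU can miss the slowest cells, and cumulative doses can perturb progenitors or cost you litters.

Here is how I'd run it:

- With a broadly expressed rtTA driver, give one doxycycline pulse around E9.5, so the chase spans the slowdown at roughly E13.5 to E15.5. Furutachi and colleagues (2015) is the protocol to follow for dosing. With a tTA driver, start doxycycline at the beginning of the chase and keep it on, for example at 2 mg/ml in sweetened water.
- Collect one litter about two days into the chase to confirm uniform labeling, then three litters at P28, keeping a few pups to P60. Four to six breeding cages should suffice.
- Include double transgenics that were never induced, because leaky expression mimics retention.
- Measure native GFP at fixed settings, since antibody amplification blurs the roughly twofold steps between divisions.
- Identify stem cells as GFAP and Sox2 positive but S100β negative. Ependymal cells also retain label and are your main false positive, so lateral wall wholemounts stained for β-catenin and γ-tubulin are worth adding.

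Allow a month for the pilot and matings, three for gestation and chase, and two for analysis. Start the main matings during the pilot, since you have little room for a repeat.

EdU is better if you would need more than one generation of crossing, if the reporter proves leaky, or if you want to date the last embryonic divisions. In that case, buy timed-pregnant females and give one or two pulses of about 10 to 20 mg/kg at E13.5, E14.5 or E15.5, confirming that the first litters survive before dosing the rest.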